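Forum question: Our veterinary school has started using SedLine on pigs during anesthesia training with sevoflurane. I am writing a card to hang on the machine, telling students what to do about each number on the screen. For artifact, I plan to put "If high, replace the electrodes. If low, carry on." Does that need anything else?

Best answer: Yes. In dogs, SedLine sometimes marks heavily suppressed EEG as artifact without movement, yet heavy suppression also occurs with little artifact. At peak suppression, average artifact can exceed awake levels with sevoflurane but sit below them with isoflurane or propofol, for unknown reasons.

Write this instead: "Whatever the artifact value, check the waveform, suppression ratio and muscle activity. If the trace is flat, muscles are quiet and impedance is acceptable, check dose and blood pressure, and keep the recording."

Pigs may differ, so watch whether flags clear by themselves when continuous EEG returns.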